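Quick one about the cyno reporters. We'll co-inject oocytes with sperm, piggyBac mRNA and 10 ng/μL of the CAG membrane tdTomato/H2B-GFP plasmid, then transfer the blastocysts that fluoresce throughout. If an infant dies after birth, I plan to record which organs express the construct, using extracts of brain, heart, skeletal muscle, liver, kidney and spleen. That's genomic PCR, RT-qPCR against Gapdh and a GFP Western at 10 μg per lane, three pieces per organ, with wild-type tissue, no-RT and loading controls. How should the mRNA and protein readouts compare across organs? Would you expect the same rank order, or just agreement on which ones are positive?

PiggyBac inserts the cassette at a variable number of sites, and CAG drives it in most tissues, though at different strengths. Your two expression assays then measure it against different denominators. RT-qPCR gives transcript relative to Gapdh, which itself varies among organs and is especially abundant in skeletal muscle. The Western gives accumulated H2B-GFP per 10 μg of extracted protein. Because that fusion sits stably in chromatin, its signal also depends on nuclear density, cell turnover and how well your lysis releases histones.

So I'd expect agreement on which organs are positive, probably all six given uniformly fluorescent blastocysts, but I wouldn't expect the same rank order. The ranks would match reliably only if expression differences outweighed those other effects, which can plausibly reach severalfold. Muscle could look modest against its abundant Gapdh despite strong CAG activity, while spleen, packed with nuclei, could give more protein signal than its transcript level suggests. A weakly expressing organ might also be positive by RT-qPCR yet fall below the Western's detection limit.

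For recording which organs express the construct, your plan is sound. Use an SDS lysis with sonication or nuclease so that the H2B-GFP isn't discarded in the pellet, and score each piece against the wild-type and no-RT controls. Report DNA, mRNA and protein as detected or not detected for each organ, with the levels listed separately by assay.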